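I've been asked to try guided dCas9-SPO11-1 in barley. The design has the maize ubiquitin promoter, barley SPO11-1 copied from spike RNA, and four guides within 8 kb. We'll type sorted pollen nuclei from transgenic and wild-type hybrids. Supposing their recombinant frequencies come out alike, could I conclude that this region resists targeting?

We would be asking a single spliced message to do a whole gene's work. That can fail even with a flawless sequence, because introns sometimes sustain expression or provide alternative products. In rice, a cDNA fusion can leave spo11-1 mutants sterile while the genomic version rescues them. The cause is unsettled and other labs' results are mixed, so for barley this is only a suspicion. Still, I could end up blaming the region for an inactive protein.

So no, I couldn't conclude that yet. I'll build from the intron-containing gene and test for restored fertility in a barley spo11-1 null against dCas9 alone, checking that the fusion stays intact in anthers. False recombinants could also flatten a real difference, since they can be as frequent as true ones over short intervals. I'll run mixed parental pollen in parallel and subtract its rate from both hybrids before comparing them.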